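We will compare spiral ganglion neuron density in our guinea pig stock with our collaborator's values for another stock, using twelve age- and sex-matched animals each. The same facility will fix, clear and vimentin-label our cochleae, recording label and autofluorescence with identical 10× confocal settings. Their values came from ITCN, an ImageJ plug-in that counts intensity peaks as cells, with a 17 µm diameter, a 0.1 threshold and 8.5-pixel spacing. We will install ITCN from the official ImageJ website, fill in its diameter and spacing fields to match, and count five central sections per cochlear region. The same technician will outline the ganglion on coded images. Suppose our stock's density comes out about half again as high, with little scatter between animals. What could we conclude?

A 50% difference with twelve animals per stock and little scatter is very unlikely to be sampling noise, provided each animal counts as one observation. But tight scatter says nothing about an error shared by a whole group. Could tissue preparation supply one? Raising an areal density by half through shrinkage takes about 18% extra shrinkage in each direction, which is implausible with the same facility and processing. Identical imaging settings likewise make an optical explanation unlikely.

Could the outlines do it? They would have to enclose a third less area around the same neurons. With one technician working on coded images, I can set that aside.

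Is the counting really identical, then? The collaborator's analysis had three settings, namely diameter, spacing and threshold, and the plan fills in only two. Diameter sets the scale of the filter, and spacing limits how close peaks can lie. Threshold decides how weak a peak can be and still count as a cell. If the downloaded copy offers no threshold field, it is a different build with its own internal cutoff. If it has one that is left untouched, the default applies. In neither case can I assume the equivalent of 0.1.

Could that produce so large a gap? Labeled and autofluorescent tissue contains many weaker peaks from glia, fibers and background texture. A more permissive cutoff would count more of them, and a stricter one would drop dim neurons. Because all the images are acquired alike, the error would be similar in every animal, giving just such a large, consistent offset.

As it stands, I would not conclude that the stocks differ. I am confident that the unmatched threshold leaves a software artifact possible, though I cannot tell its size or direction. Count both image sets with the collaborator's exact copy of ITCN and all three settings, and check a few coded sections from each stock by hand. A gap that survives would support a real difference in neuron density.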